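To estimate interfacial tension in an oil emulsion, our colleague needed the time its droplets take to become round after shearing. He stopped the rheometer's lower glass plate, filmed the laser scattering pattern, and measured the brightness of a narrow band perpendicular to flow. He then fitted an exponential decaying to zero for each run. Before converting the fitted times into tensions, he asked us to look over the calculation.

The usual fit assigns all of the band's brightness to stretched droplets, but the plates or optics can put a streak in the same place. Its persistent light makes a decay forced toward zero look too slow, which makes the inferred tension too low. Each run may also stop on a different patch of glass, so subtracting one background image is unreliable.

We advised him to empty the cell and record images at several lower-plate angles, including the stopping positions, and preferably to rotate the upper plate too. Beam position, polarizers, exposure, and gain must match the films. If streaks appear, he should clean the glass or stop at a clear position, then film again.

Remaining artifacts should be excluded as missing pixels, using fixed sectors sized from the blanks, before he extracts azimuthal profiles and refits. If those sectors cover the droplet signal, the relaxation time is unresolved. A band absent from all blanks, which decays reproducibly after cleaning and reloading, should be kept and fitted.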